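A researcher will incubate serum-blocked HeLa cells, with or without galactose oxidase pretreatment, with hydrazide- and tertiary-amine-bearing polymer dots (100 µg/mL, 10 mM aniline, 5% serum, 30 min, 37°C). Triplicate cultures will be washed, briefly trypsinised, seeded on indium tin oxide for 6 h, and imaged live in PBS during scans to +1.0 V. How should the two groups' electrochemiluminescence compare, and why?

I start with terminal galactose and GalNAc, which the oxidase converts to C6 aldehydes. Aniline catalyses their coupling to the hydrazide dots. Untreated cells have few aldehydes, so most dots should wash away. The amines could cause some sticking and uptake, but serum limits adsorption and both groups share that background.

Next I lose some label to trypsin, which releases glycopeptides with their dots. Erasing the difference would require nearly complete stripping, whereas brief treatment should leave glycolipids and many glycoproteins. Attachment through several hydrazones also helps retain each dot.

During six hours of attachment, some dots will enter endosomes, and others will remain on the upper membrane, beyond the electrode's reach. This loss is probably substantial, but I need only a residual population against the electrode, and the control suffers the same losses from a much smaller starting amount. There, oxidation of the polymer and its attached amines generates light, so PBS needs no added coreactant.

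I expect oxidase-treated cells to be clearly brighter, with controls weak or near background, because oxidation enables covalent capture of the dots. The signal represents surviving, electrode-accessible Gal/GalNAc label rather than total surface sugar.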